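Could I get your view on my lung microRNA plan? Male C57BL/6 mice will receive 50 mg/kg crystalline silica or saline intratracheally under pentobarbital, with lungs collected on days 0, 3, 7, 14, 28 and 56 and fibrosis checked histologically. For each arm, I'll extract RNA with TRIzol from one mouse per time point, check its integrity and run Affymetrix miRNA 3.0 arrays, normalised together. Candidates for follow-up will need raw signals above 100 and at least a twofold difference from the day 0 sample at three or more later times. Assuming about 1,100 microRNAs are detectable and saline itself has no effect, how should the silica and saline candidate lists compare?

I'd expect the silica list to be longer, but the saline list probably won't be empty, and the silica list will carry a similar background of false candidates. That dose should cause marked inflammation and fibrosis, so there will be real changes mixed in.

My first thought is that requiring three time points ought to remove chance hits. But all five comparisons in an arm use the same day 0 mouse. If that animal or its array happens to read low for a microRNA, every later sample looks raised, and one odd measurement passes as a sustained response.

Is twofold enough protection? As a rough illustration, with a combined animal and array standard deviation of 0.4 log2 units, about 3% of unchanged microRNAs would pass. That is around 30 of 1,100, or nearer ten if only a few hundred clear your intensity cutoff. At 0.25 there would be almost none, and at 0.5 more than twice as many. Normalising together won't remove individual differences, and one mouse per point leaves you poorly placed to measure them.

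The saline list will give you a rough idea of that background, but subtracting it won't clean up the silica list, because each arm's baseline mouse produces its own false hits. I'd use at least three or four mice per group, with fewer time points if necessary, and compare silica with time-matched saline while controlling the false discovery rate.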